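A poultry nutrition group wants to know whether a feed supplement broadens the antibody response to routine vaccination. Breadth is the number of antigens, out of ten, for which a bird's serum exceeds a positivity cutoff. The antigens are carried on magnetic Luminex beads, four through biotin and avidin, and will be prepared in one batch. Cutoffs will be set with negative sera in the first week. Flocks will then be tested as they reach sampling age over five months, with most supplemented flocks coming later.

Start with how a positive call arises. In the linear range, the net reading for antigen j is roughly y(j) = a(j) × r(j,t), where a is the antibody level and r is the beads' responsiveness at age t. With a fixed cutoff k(j), a bird scores positive when a(j) > k(j)/r(j,t). Any change in r thus moves the true threshold.

During weeks of refrigeration, r can increase for some proteins and decrease for others, notably biotinylated ones. Later flocks would gain or lose positive calls, and the supplement would appear responsible. A common plate multiplier cannot restore ten thresholds that moved separately. We need every flock to meet beads in the same condition, which leads to freezing the batch when it is new.

1. Finish coupling, loading and blocking, then suspend each region in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Count the beads and prepare one tube per region per run, plus spares. Supplying 500 per well, to read at least 30, takes 60,000 for 96 wells with 25% extra.
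3. Transfer the tubes immediately to −80°C, away from light, leaving one set at 4°C.
4. After 24 hours, test a thawed set beside the chilled set with triplicate dilutions of serum reactive to all ten antigens. Curves should coincide, and 100 × standard deviation / mean between conditions should generally be below 10%, much like replicates. An antigen that fails must be coupled fresh in small lots.
5. For each run, thaw, resuspend and combine one set. Never refreeze, as repeated cycles are untested.
6. Put freshly thawed control serum on every plate and chart each antigen in its linear range. Investigate increases and decreases, and run any replacement batch alongside the old one.

The limits of six months frozen and one month chilled reflect one laboratory's experience, and support for freezing is short-term and confined to viral antigens. Steps 4 and 6 establish whether it holds for this panel.

Set the cutoffs using thawed beads too. Provided the controls remain level, count each bird's positives and compare diets, treating the flock as the experimental unit.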